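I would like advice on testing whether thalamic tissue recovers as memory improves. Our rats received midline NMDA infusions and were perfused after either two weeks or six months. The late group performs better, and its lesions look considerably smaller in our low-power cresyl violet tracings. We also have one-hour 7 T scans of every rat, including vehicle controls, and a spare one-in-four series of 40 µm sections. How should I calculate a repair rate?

First establish whether the lesions shrank at all. Low-power cresyl violet tracing finds only around half the neuronal loss, because stained glia conceal its edge. It finds still less months later, probably because the scar recedes. That alone could mimic repair.

Stain the spare series with anti-NeuN at 1:2000 for 18 hours at room temperature, followed by biotinylated secondary, avidin-biotin peroxidase and diaminobenzidine. Blind to group, outline all neuron-free tissue, gliosis included, and multiply total area by 0.16 mm. Where tissue has collapsed, also compare spared volume with shams. Use these measurements to compare groups and interpret memory scores. If the difference disappears, you have no support for a repair rate.

Use the scans to identify failed infusions. T2 brightness is greatest at one hour in successful cases and minimal in failures and controls. Do not make it your baseline lesion volume, since its roughly fivefold, highly variable excess would create more apparent healing.

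Findings vary among laboratories, so check whether the gap between your two stains actually widens with survival.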